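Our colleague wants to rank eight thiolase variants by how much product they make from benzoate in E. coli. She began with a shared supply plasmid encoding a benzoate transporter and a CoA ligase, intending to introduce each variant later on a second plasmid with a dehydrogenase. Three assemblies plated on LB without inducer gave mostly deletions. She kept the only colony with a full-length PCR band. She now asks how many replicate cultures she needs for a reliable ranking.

A lone survivor among deletions is suspect when the plasmid makes benzoyl-CoA and offers no outlet for it. Background expression, together with traces of benzoate derivatives in yeast extract, can apparently tie up the host's limited CoA. Her clone may have survived through a mutation too small to see on a gel. If it supplies little benzoyl-CoA, all eight variants could look equally poor, however many replicates she runs.

She should sequence that clone and plan a rebuild before ranking anything.

First, she should inspect each construct and intermediate for import plus activation without CoA release, treating LB as a source of substrate.

Second, she should choose an outlet that liberates CoA or yields a labile thioester. Her thiolase and dehydrogenase are natural candidates, as long as the host provides their cosubstrates.

Third, and most importantly, those genes should be on the supply plasmid by the time transporter and ligase meet. Modest activity may suffice, because only a trace flux needs clearing during cloning. Duplicating downstream genes across plasmids is ordinarily acceptable, but a shared thiolase would blur this ranking. She should therefore build one complete plasmid per variant. Despite their size, these should be easier to recover, although an inactive variant may offer no rescue.

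Fourth, she should stop screening the old assembly. Stronger repression or defined medium might help, but neither remedy is established.

Finally, she should verify thioester formation and uptake in each strain. The uptake test compares growth against a transporter-free strain at several benzoate concentrations, both induced and uninduced. Extra inhibition points to working transport, and its appearance before induction points to leak.

Support for this diagnosis is qualitative, without direct CoA measurements. Better recovery of the original design on defined medium would strengthen it. With verified strains, a pilot run can provide the variance needed to choose replicate numbers.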